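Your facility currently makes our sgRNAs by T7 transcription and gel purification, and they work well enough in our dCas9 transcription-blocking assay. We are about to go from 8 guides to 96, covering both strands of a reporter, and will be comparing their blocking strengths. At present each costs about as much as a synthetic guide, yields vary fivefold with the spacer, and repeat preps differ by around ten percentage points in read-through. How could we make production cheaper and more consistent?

I'd move to plate-based transcription and drop the gels, which are probably the main labour cost.

1. Make templates by PCR from one spacer oligo per guide and a shared scaffold oligo.
2. Choose spacers that naturally start with GG, or at least G, to even out initiation. Avoid adding guanines, since an unpaired 5′ tail can raise read-through from the PAM-distal side, probably by helping the guide peel off. Two bases may matter little, so if you need them, test with and without first.
3. Run 20 µl reactions for four hours, treat with DNase and purify on magnetic beads.
4. Quantify by fluorescence, normalise, spot-check on a gel and refold identically.
5. Load dCas9 with threefold excess guide and saturate the target, so concentration errors matter less.

Pilot your eight guides in triplicate preps, assaying one prep repeatedly to see how much of the ten-point scatter comes from the assay. Get a 96-guide synthetic quote too, and buy if prices remain similar or preps still disagree.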